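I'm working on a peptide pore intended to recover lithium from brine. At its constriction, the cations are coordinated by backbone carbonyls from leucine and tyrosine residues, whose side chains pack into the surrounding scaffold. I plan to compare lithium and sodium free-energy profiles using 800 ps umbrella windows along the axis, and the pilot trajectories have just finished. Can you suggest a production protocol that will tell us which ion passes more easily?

Check the leucine and tyrosine torsions in each pilot window first. Those side chains never contact a cation, yet their rotamers may tilt the carbonyls that do. With infrequent flips, biasing position alone can hide a binding well and distort your comparison. For any slow torsion, produce one profile per rotamer for each metal, keeping the dihedral restrained across all windows. Follow with torsional free-energy scans at every fixed loading, including empty, lithium-bound and sodium-bound. These reveal which conformation each metal favors, which you need to know before ranking their barriers.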